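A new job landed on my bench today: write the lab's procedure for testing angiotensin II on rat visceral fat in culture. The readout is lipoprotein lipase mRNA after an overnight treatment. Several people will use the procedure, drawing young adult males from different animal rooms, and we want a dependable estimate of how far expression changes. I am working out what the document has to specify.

Writing "use fed rats" will not be sufficient. People would dissect after breakfast, perhaps two hours into the light phase, and nobody knows whether that works. Perirenal fat is unresponsive at lights-on, yet shows suppression when collected six or twelve hours later, apparently because it then holds more phospholipase C β4 to pass the signal along.

So my first instruction will be to look up the room's lights-on time, add six hours and start euthanasia then, never earlier. The second will be to leave chow and water in place throughout, because twelve hours without food cancels the benefit.

After that, users should record the time, isolate perirenal fat, freeze a sample and divide the remainder between vehicle and 1 µM hormone for 18 hours, with one fixed preincubation. They will report 2^(−ΔΔCt) against the same rat's vehicle.

I cannot call six hours an exact optimum on so little evidence. Before circulating this, I will compare ΔΔCt from lights-on and six-hour collections and use the scatter to set animal numbers.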